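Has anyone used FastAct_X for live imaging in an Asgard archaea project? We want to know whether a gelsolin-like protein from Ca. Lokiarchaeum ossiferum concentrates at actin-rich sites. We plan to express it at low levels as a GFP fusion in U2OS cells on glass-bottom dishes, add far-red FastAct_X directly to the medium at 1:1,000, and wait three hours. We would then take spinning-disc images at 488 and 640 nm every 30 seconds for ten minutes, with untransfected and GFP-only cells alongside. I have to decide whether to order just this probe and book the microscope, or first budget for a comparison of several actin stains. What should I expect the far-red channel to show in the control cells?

The gelsolin-like protein comes from an Asgard archaeon, but the filaments being stained are ordinary human actin in U2OS cells. I do not know whether anyone has used FastAct_X in an Asgard project, and its ability to bind Lokiarchaeum actin does not affect this purchase.

The probe first enters the medium, where serum may bind some of it, and then crosses the plasma membrane. Three hours should allow adequate loading of a stain designed for live mammalian cells. Efflux pumps could return some to the medium, but leaving the probe in the dish maintains the supply, so I see no reason to add verapamil in advance. Some could collect in endosomes, although scattered puncta would be easy to distinguish from fibres.

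In the cytoplasm, unbound fluorogenic probe should remain fairly dark, while bound probe should be brightest where filaments are densest. Very young filaments could be underrepresented, but the question concerns actin-rich sites. Binding could also stabilize filaments or compete with the fusion, though low occupancy at the working dilution makes either unlikely to dominate.

The emitted light then passes through a far-red filter, which should exclude GFP fluorescence, and cellular autofluorescence is low there. Twenty-one time points on a spinning disc should cause little bleaching. In the resulting images, thick regions may look bright in both channels without any recruitment, and the GFP-only cells provide the baseline for that. If the fusion severs filaments, the untransfected cells show the undisturbed pattern. Comparing several stains would add little to either interpretation.

I would order just this probe and book the microscope. In both untransfected and GFP-only cells, I expect clear stress fibres, transverse arcs and a cortical outline, with weaker, shifting signal at ruffling edges and largely dark nuclei. Brightness will probably vary between cells, and the large bundles should persist through the ten minutes. At the start of the session, I would run one control movie to confirm that the exposure resolves fibres without fading or cell retraction. I am quite confident of that control pattern, while recruitment of the archaeal protein remains an open question.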